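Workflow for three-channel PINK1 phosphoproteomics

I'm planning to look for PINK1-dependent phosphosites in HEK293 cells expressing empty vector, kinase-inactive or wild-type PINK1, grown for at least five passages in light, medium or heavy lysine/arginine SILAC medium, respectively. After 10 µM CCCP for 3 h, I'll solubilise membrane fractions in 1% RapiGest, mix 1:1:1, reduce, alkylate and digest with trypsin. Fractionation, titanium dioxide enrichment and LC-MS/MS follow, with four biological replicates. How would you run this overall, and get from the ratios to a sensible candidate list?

Your most informative ratio is heavy/medium, because it compares active and inactive PINK1 under the same CCCP treatment. Heavy/light should support it, while medium/light reveals effects of expressing the protein without its activity.

HEK293 cells have some endogenous PINK1, which CCCP will activate in all three channels. That would hide a site only if the endogenous enzyme already drove its phosphorylation close to the maximum. With low native expression and a three-hour treatment, the likelier effect is some compression of the ratios, so the design remains suitable for finding candidates.

Before scaling up, confirm label incorporation above about 95%, minimal arginine-to-proline conversion and similar expression of the two PINK1 constructs. Prepare membranes cold with phosphatase and protease inhibitors, and mix equal protein amounts, ideally several milligrams per channel. Dilute the RapiGest to about 0.1% for digestion, then cleave it with acid, spin and desalt. Keep a small unenriched portion for protein quantification. Fractionate the rest by HILIC or high-pH reversed phase, and enrich each fraction on titanium dioxide.

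Search all four replicates together at 1% false discovery rate, using a localisation probability of at least 0.75 to assign sites. Log-transform and median-centre the ratios, and compare them with protein ratios to distinguish increased phosphorylation from increased abundance or membrane recruitment. Apply a moderated t-test with multiple-testing correction to sites quantified in at least three replicates. Inspect heavy-only peptides separately, since strong responders may lack a ratio. Ubiquitin phospho-Ser65 is a useful positive control.

For the candidate list, take sites that rise at least about twofold in both heavy/medium and heavy/light, with adjusted P below 0.05 and little increase in medium/light. Rank them by effect size and consistency, check the best spectra manually, and confirm the leading PINK1-dependent sites by targeted MS or phosphospecific blotting.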